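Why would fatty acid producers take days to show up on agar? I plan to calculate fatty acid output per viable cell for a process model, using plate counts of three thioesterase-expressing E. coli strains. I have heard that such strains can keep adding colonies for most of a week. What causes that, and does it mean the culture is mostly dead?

The cause hasn't been established. Damaged cells might resume division late, or colonies might just grow slowly from the start. Either way, an early count misses them and inflates your output per viable cell.

Some producers are reported to need about five days, against two nights for a close relative. Lateness doesn't tell you survival, since a slow strain can be much more viable or equally poor.

Give antibiotic-free LB plates one night at 37°C, then keep recounting at room temperature. Put each strain's count into your model only once it stops climbing.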